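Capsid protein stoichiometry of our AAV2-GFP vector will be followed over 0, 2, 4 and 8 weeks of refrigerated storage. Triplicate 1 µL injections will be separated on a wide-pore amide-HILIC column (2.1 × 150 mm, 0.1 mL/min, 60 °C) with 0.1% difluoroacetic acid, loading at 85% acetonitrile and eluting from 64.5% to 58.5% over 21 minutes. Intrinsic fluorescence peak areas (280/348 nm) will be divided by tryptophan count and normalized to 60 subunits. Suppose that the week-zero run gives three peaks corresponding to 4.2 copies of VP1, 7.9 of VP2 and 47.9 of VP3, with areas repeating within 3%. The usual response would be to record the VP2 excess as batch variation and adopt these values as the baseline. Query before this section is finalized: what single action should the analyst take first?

Your 3% repeatability shows that the VP2 excess is not injection noise, but a misassigned or impure peak would repeat just as well. Nor is 7.9 copies impossible, since 5:5:50 is only a rough average and assembly varies with production. Batch variation could be right, but nothing measured so far tests it.

Could the detector response be responsible? VP2 and VP3 share essentially the same tryptophans and should be largely unfolded in hot, acidic acetonitrile, so a response difference approaching 60% is implausible. An aqueous sample can break through in HILIC, but 1 µL is tiny against a column void of typically a few hundred microliters. Selective loss of VP3 would inflate both minor proteins, whereas your VP1 is slightly low, so that is a poor explanation on its own.

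What I cannot dismiss is that the calculation treats three peaks as three pure, correctly named proteins. Fluorescence cannot establish that. These proteins share the whole VP3 sequence, and a gradient covering just six percentage points can separate modified forms of one protein as well as different proteins. Oxidized, phosphorylated or clipped VP3 could therefore lie under the peak called VP2. The excess is 2.9 copies, so only about 6% of the VP3 would have to move there to explain it all. If the labels came from expected elution order, the two minor peaks could also be swapped.

This matters especially in a storage study. If a hidden VP3 variant grew over eight weeks, you would get a smooth, precise trend and report changing stoichiometry when the real event was chemical modification. More injections would not reveal that, and another batch could share the same overlap. Mass would reveal it, because VP3 is about 60 kDa, VP2 about 67 kDa and VP1 about 82 kDa, and your difluoroacetic acid method is already compatible with electrospray.

Coelution is only a risk at this point, but I am confident it needs excluding before these values become the baseline. Have the analyst rerun the week-zero sample through the same separation with intact mass detection, checking whether the VP2 peak contains only VP2 across its full width.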